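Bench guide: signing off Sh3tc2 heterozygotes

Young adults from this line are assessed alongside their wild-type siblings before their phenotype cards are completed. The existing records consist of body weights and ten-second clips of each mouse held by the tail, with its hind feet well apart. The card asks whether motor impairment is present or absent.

1. Film a single, continuous six-minute tail suspension before writing "absent", with ethical approval and stopping for distress. Mildly impaired mice can look normal for two minutes and then gradually close their legs, so ten seconds is too short.
2. Measure the angle between the hindlimbs, blinded, at 1–2 and 4–5 minutes. Compare late values with those of wild-type siblings, because most normal mice stay open throughout.
3. Inspect the other minutes too, because this timing comes from just one model. Write the duration on the card.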